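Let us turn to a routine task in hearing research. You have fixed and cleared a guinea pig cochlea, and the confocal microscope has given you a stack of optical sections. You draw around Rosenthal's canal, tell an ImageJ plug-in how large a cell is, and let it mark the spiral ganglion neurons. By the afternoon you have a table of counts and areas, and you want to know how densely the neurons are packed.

The answer can depend on where you got your software. If that plug-in is ITCN, two programs share the name. The UC Santa Barbara one lets you choose a detection threshold, and you should choose 0.1. The one on the official ImageJ site is reportedly fixed at 0.0, where weak specks of brightness probably pass for cells. Expect around sixteen detections for every ten neurons you would count yourself, however carefully you entered the cell size.

So open the dialog box. If you see no threshold, assume zero and recount with the other version. If recounting is impossible, multiply by 0.63, but never do that to counts already made at 0.1. This multiplier has thin support, varies between turns and yields only a rough whole-cochlea mean. You can obtain a better one by counting identical areas blind and dividing your total by the computer's.

Finally, express the result per 10,000 square micrometres. An unimplanted guinea pig should average around 20, and anything averaging over 30 should send you back to that dialog box.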